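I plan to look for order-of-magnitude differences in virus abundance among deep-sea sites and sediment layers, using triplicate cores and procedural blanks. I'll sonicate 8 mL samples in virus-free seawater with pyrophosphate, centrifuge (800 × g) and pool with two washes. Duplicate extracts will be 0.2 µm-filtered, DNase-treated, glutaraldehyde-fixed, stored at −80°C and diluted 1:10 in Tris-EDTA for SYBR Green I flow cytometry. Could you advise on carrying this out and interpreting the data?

The question with sediment is whether the cytometer will count debris or miss faint viruses badly enough to alter the pattern. Centrifugation and filtration remove most mineral particles and cells, DNase reduces free DNA, and gating on green fluorescence against side scatter excludes much of what remains. Small genomes will be undercounted, but broadly in the same way across samples. To create a tenfold contrast, debris would have to greatly outnumber viruses in some extracts, or about 90% of otherwise detectable viruses would have to be missed in only some. Neither is likely after this cleanup when counts are well above background.

Sonicate on ice in identical short bursts, and record all extraction and wash volumes. Fix with about 0.5% glutaraldehyde for 15 to 30 minutes in the cold, then flash-freeze. Stain for about ten minutes at 80°C, cool, and trigger on green fluorescence with fixed settings and a calibrated flow rate. Dilute rich extracts beyond 1:10 as needed to stay at a few hundred events per second.

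Subtract the procedural blanks, and report counts close to them as below quantification. Correct for dilution and express results as extractable virus-like particles per cubic centimetre or gram of dry sediment. Average the duplicate extracts and compare log abundances, treating cores as replicates and layers as repeated measurements within cores.

The method suits your aim, so go ahead and read consistent tenfold contrasts as real differences in virus abundance.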